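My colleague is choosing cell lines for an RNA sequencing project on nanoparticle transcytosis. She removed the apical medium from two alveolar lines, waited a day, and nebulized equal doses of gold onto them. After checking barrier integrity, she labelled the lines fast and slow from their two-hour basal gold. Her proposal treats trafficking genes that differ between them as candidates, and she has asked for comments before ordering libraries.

The gene search depends on those labels describing the cells, yet they might describe the fluid above them. After a day in air, lines can differ severalfold in surface liquid depth. Gold landing in the deeper pool starts more dilute and farther from the epithelium, so it may arrive late despite identical trafficking.

Before sequencing, she should repeat the exposure with about ten additional inserts per line. At dosing time, she should collect their surface liquid without rinsing and calculate depth in µm as 10 × µL collected / cm² of membrane. Below about 10 µm, she needs confocal imaging or an upper bound. Adding the depth delivered by the nebulizer gives the totals to compare.

From exposed inserts, she should collect two apical rinses, the cells and the basal medium as three separate fractions, both early and at 24 hours. If the slow line has deeper liquid, holds gold there longer and eventually catches up, its label is doubtful.

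Depth is a plausible cause rather than an established one. She should equalize it, recheck the barriers, and order libraries if the lag persists.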